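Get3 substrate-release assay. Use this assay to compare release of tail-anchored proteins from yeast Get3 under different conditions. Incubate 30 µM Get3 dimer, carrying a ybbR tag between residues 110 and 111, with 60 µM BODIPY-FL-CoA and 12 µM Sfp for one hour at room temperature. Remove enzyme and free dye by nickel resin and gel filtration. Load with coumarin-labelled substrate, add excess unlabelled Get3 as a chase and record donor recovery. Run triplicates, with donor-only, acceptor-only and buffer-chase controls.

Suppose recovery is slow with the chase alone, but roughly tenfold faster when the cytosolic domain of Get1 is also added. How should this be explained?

Sfp attaches BODIPY-FL to the ybbR tag, placing an acceptor near the substrate-binding groove of Get3. While the substrate is bound, its coumarin is quenched by energy transfer. Once it leaves, excess unlabelled Get3 captures it and prevents it from rebinding labelled Get3, so donor recovery reports the rate of release. The donor-only and acceptor-only controls account for fluorescence changes unrelated to transfer, and the buffer chase accounts for dilution and drift.

Slow recovery with the chase alone means that the complex is kinetically stable, with the transmembrane domain held in a hydrophobic groove spanning the closed Get3 dimer. The tenfold acceleration indicates that the Get1 cytosolic domain actively promotes release. Simply trapping empty Get3 after spontaneous dissociation would not have this effect, because the chase already prevents rebinding.

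The explanation is that the Get1 coiled coil wedges between the Get3 subunits and favours the open conformation, disrupting the groove. This is the step that frees the substrate for insertion at the endoplasmic reticulum. Report the fitted rate constants together with the Get1 concentration and nucleotide conditions.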